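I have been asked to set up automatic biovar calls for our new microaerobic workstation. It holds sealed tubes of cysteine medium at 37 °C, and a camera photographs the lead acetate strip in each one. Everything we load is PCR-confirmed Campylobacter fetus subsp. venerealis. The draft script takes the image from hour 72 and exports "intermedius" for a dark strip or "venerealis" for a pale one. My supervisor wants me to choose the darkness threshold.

Before I tune anything, I need to change when the last picture is taken. A camera depends on the same sulfide as my eyes do, and around one intermedius isolate in five will still have a pale strip at hour 72. The script would export those under the wrong name, however well they had grown.

I will give it three rules.

1. At hour 72, a blackened strip means intermedius, and a pale one means pending.
2. At hour 120, any newly blackened strip also means intermedius. This should catch most of the stragglers.
3. Anything still pale goes to L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis. Until then, it is only presumptive venerealis.

Each run needs an uninoculated tube, since contamination could pass for late darkening. The export will include the method and reading time, and will show both results when they conflict, with PCR deciding the call.

Support for the five-day endpoint is limited, so I will check our images from both times against PCR before fixing the threshold.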